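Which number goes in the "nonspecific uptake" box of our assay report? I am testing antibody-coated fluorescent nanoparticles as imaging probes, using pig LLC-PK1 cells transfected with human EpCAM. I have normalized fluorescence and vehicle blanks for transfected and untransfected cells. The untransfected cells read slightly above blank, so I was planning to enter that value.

Untransfected cells can express their own version of a receptor, so your antibody may be binding pig EpCAM. Only testing will tell. Run both lines with and without excess free targeting antibody, added an hour early, kept present, and titrated until inhibition plateaus. Subtract each line's vehicle blank. Enter the blocked transfected value as your nonspecific estimate; unblocked minus blocked is receptor-dependent uptake. If untransfected cells also lose signal with the blocker, but not with an isotype antibody, pig EpCAM probably contributes, although confirmation requires knockdown or knockout.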